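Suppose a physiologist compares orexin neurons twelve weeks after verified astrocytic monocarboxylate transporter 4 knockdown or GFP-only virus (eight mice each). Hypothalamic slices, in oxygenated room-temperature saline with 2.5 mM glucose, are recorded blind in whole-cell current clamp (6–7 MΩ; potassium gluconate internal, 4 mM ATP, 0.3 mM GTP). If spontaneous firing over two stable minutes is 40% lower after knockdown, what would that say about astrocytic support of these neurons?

The obvious reading is that orexin neurons need astrocytic monocarboxylate transport to maintain their normal spontaneous activity. MCT4 exports lactate, which neurons can take up and oxidise. Reducing that supply could open ATP-sensitive potassium channels, hyperpolarise the cells and slow their firing. The bath glucose is near the level in brain, so it is less likely to conceal a need for lactate than the usual high-glucose saline would be.

What could undo this is the recording itself. A whole-cell pipette exchanges small molecules with the cytoplasm over minutes, and this one supplies 4 mM ATP to a neuron whose metabolic state is the point of interest. However, both groups receive the same solution through similar pipettes, with the experimenter blind. To create the difference, dialysis would have to slow knockdown neurons selectively, and nothing here suggests that it would. Supplying ATP should, if anything, relieve an energy deficit and bring the groups closer together. Fairly fine 6–7 MΩ tips also slow the exchange, and stable firing over the measurement argues against appreciable rundown. Meanwhile, the surrounding astrocytes are not dialysed, so their effect on the neuron's environment persists. Dialysis may shift absolute rates, but it is a poor explanation for a 40% gap.

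The straightforward reading therefore holds, provided the difference is consistent with the eight mice per group treated as the replicates. The GFP virus accounts for injection and transduction, and the knockdown is verified. Reduced lactate delivery is the likeliest mechanism, although firing rates alone do not identify it, and the exact percentage belongs to room-temperature slices. Astrocytic MCT4 supports a substantial part of the tonic firing of orexin neurons under these conditions.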